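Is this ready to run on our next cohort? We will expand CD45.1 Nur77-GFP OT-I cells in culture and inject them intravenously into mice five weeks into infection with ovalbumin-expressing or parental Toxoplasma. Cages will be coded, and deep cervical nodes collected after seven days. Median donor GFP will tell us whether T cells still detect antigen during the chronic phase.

The whole answer hangs on one stand-in for the event you care about, with nothing independent beside it. If a stand-in happens to be uninformative in a new setting, its failure looks exactly like a biological negative.

That is a known risk for GFP in your setting. Expanded OT-I cells can have matching fluorescence in the two infections at day seven, for reasons that remain unexplained, even while antigen is driving them to divide. You could report that they detect nothing when they are responding strongly.

So add a division dye before you start, and make it the deciding measurement. Label with CellTrace Violet after expansion, just before injection. At harvest, find donors by CD45.1, because the most divided cells will have lost their violet signal, and set the fully diluted gate on unlabelled host CD8 cells. Expect roughly half of donors in that gate with antigen and a tenth without.

Keep the parental group as your baseline, since even non-draining nodes can be positive in mice with antigen. Call recognition when dilution reproducibly exceeds that baseline, whatever GFP does.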